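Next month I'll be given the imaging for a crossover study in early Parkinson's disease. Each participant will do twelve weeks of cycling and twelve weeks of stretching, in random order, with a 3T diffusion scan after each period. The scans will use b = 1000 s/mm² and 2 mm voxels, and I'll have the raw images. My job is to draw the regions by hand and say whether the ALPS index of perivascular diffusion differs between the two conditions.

Above all, I need to place the regions on two maps for every scan: the usual colour fractional anisotropy (FA) map, and a copy that hides voxels with strongly unequal radial diffusion. In early Parkinson's, the usual map gives ALPS values higher by something like 0.1. Checking FA wouldn't alert me, as its mean is almost unchanged. Each person is their own control, but I'll be drawing regions afresh on each scan, so I shouldn't assume that the gap cancels.

I'll start by fitting the tensors and dividing the middle eigenvalue by the smallest in every voxel. Wherever that ratio is over 1.8, the voxel goes black on the copy.

Next I'll have a colleague code the scans so that I can't tell cycling from stretching. On a slice through the lateral ventricle body, each hemisphere gets one 2 × 2 voxel region in the blue projection fibres and one in the green association fibres. Then I'll repeat the placement on the copy, using only voxels that remain coloured.

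Each set gives me ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), where x points left–right. Once the regions are locked and the scans decoded, I'll count the black voxels lying within the usual regions under each condition. If next to none turn up, the usual placement is all I need.

If more turn up, I'll calculate the within-person difference with both indices and report both. Which should lead? Left–right fibres mixed into those voxels could be raising Dxx, but the mask might instead be throwing away true perivascular signal. To look for such fibres, I'll run a multi-fibre model on a few scans, and I'll ask now whether a higher-b shell can be added for some participants.

If left–right fibres concentrate in the black voxels, I'll lead with the masked result. If they don't, or I can't get a usable fit, I'll lead with the usual result and give the masked one as a sensitivity analysis.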